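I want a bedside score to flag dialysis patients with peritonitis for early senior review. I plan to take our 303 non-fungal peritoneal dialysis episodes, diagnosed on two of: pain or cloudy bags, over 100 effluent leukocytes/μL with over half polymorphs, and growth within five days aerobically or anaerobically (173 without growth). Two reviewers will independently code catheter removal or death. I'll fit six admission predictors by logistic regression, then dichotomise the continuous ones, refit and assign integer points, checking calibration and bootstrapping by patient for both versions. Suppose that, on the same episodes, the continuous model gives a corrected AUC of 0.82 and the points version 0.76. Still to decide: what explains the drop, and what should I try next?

The obvious reading is that simplifying the model threw away information. A single cut gives a barely abnormal patient the same score as a grossly abnormal one, and rounding the coefficients distorts the weights and adds ties. Together these could easily cost 0.06 of AUC.

Could the cohort be responsible instead? No growth in 173 of 303 episodes is 57%, which is high enough to warrant reviewing our culture methods and may limit how well the score travels. But those episodes still met the clinical and cell count criteria, and both models use identical episodes and outcome labels. Case mix could affect how well both perform, but the only thing that changes between them is how the predictors are represented. Greater overfitting by the continuous model is also an unlikely explanation, since both AUCs are corrected by patient-level bootstrapping. Any cut points chosen from the data should be reselected within each resample, and paired resamples will give an interval for the difference.

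Next I'll calculate the AUC of the dichotomised model before rounding, which separates the two losses, and restore each continuous predictor in turn to find the costliest cuts. Those predictors can have three to five bands with finer points, or stay continuous in a nomogram or phone calculator. I'll then recheck calibration and compare missed cases at a workable referral threshold.

The obvious reading holds: the drop reflects lost information, probably mostly from dichotomising, and a finer score should recover much of it.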